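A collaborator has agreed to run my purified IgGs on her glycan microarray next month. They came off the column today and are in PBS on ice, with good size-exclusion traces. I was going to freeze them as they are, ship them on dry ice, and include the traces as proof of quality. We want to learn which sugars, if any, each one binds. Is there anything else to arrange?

Yes, stabilize them today. Unprotected freezing can create binding that passes for sugar specificity, and even a trace taken after thawing may miss the damage. Add 25 µL of 1 M trehalose per 100 µL of antibody, giving 0.2 M, then freeze single-use portions. Send a protein-specific control treated identically, plus some of it unfrozen. Ask your collaborator to compare that unfrozen control with a portion she repeatedly freezes in PBS. Spots that brighten become your quality check, and any antibody binding only those needs retesting from a fresh preparation.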